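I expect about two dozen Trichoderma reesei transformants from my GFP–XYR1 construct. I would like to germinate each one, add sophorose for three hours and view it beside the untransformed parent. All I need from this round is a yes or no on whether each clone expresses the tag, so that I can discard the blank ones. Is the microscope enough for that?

People usually read fluorescence as the tagged factor, and the flaw is that detached GFP also glows. That matters when you claim how much intact XYR1 is present, because non-denaturing extracts of induced germlings accumulate GFP-sized fragments. Such a claim needs a time-matched blot, with denaturing lysis to confirm any fragmentation. You are asking only whether the tag is expressed, and whole fusion and cleaved GFP both show that it is. Go ahead with the microscope alone, use identical settings throughout, and keep the clones that are clearly brighter than the parent.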